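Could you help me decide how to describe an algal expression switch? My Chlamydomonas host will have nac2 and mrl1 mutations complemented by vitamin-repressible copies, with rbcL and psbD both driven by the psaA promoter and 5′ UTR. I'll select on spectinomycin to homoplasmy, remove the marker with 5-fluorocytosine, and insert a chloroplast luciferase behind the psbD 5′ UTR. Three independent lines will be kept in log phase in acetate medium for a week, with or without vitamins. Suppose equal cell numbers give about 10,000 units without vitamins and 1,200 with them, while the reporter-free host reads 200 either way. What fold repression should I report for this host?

The obvious calculation is to subtract the host background from both readings, giving 9,800 units without vitamins and 1,000 with them, or 9.8-fold repression. The raw ratio of 8.3 understates the effect because background makes up a sixth of the repressed signal.

That figure would mislead if vitamins also shut down photosynthesis, since luciferase could then fall partly because the cells were unwell. Your design removes that link. With psbD and rbcL under the psaA promoter and 5′ UTR, they no longer need NAC2 or MRL1, while the reporter's psbD 5′ UTR still needs NAC2. Leftover luciferase could also understate repression, but a week of log-phase growth should dilute the starting protein by well over a hundredfold. The repressed reading is six times background, so it is readily measurable.

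The straightforward reading holds. Report approximately tenfold repression, or about 90%, of background-corrected luciferase activity per cell from the psbD 5′ UTR reporter after seven days with vitamins, and give the spread across your three lines.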